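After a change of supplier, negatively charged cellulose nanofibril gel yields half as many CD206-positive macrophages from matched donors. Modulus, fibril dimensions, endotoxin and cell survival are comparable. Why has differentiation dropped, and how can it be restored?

The likeliest cause is a different charged group, probably a switch from phosphorylated to carboxylated fibrils. Without added cytokines, phosphate tends to induce CD206 strongly, carboxylate less and sulfate barely, even at similar stiffness and substitution. Gel sold simply as "anionic" is usually carboxylated (TEMPO-oxidised or carboxymethylated). Ask both suppliers for the modification method, charge in mmol/g and counterion, and compare the materials by conductometric titration and FTIR, since zeta potential can miss the difference.

The fix is to buy a grade matching the original group and density. For phosphorylated fibrils, start at 0.5% w/v with about 0.84 mmol/g phosphate. Keep dilution minimal by mixing one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture. The mechanism is unsettled and phosphorylated grades may differ, so test before ordering in bulk.

Next comes a soluble residue, such as preservative, process chemicals or microbial glucan, which can shift phenotype without killing cells. The new gel may also take up more calcium from the medium. Dialysing against sterile, endotoxin-free water and then equilibrating in complete medium addresses both, though you should recheck the modulus afterwards. Finally, the drop could arise at harvest if the new gel releases cells less completely or needs longer digestion. Compare recovered counts, and check MRC1 expression in directly lysed gels.

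To separate these in one run, use the same donors and serum or supplement lot to compare old gel, new gel and washed new gel. Also culture cells on plastic in medium preincubated with each gel for 48 hours. Rescue by washing, or suppression by the new gel's medium, points to something leaching out or being depleted. A deficit that survives washing and does not transfer points to the fibril surface. Include CD163 and CD86 to help distinguish weaker maturation from inflammatory activation, though CD163 can stay negative in phosphorylated gel even when CD206 is high.

If the chemistry cannot be matched, return to the original supplier and reserve a single lot. Failing that, try 25 to 50 ng/mL M-CSF throughout, with 20 ng/mL IL-4 for the last 48 hours. This should raise CD206, but the phenotype would then be cytokine-driven, which matters if your claim is that the material induces it. Keep some of the original gel as a reference for testing future lots.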